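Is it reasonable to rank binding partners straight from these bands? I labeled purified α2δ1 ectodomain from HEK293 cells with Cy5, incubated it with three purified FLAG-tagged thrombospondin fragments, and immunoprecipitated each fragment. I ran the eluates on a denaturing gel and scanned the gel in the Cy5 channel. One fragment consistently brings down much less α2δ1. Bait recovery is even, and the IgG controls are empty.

Yes, you can. Such rankings can mislead on Western blots, where an antibody may recognize the α2δ1 bound to one partner but miss another pool, possibly through differences in glycosylation. That is when you need both α2 N-terminal and δ1 probes. Your signal comes from a covalently attached dye, so detection does not depend on any epitope. Using unsaturated scans, subtract the IgG background, divide by the molar amount of recovered bait, and compare across repeats. You can report that this fragment recovers less α2δ1 under your conditions.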